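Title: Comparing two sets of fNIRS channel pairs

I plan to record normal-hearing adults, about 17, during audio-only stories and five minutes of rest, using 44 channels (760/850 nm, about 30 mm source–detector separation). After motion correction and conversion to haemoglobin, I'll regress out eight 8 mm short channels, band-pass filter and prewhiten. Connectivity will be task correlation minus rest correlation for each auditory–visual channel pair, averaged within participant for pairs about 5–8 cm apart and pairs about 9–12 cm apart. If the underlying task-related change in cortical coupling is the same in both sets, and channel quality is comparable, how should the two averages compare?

The thing to consider is whether the closer pairs get extra correlation from sampling the same tissue. A 30 mm channel is mainly sensitive to a region between and just around its source and detector, extending roughly 1.5–2 cm beneath the scalp. Overlap therefore matters for adjacent channels, particularly those sharing an optode. At 5–8 cm apart, two channels have very little tissue in common, and at 9–12 cm they have essentially none.

Shared scalp and systemic signals reach further, but your short-channel regression reduces these, and subtracting rest largely removes any distance-related correlation that is present in both conditions. For optical overlap to separate your averages, it would have to be substantial at 5 cm or more and contribute differently during stories and rest. Your geometry makes that implausible.

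Given equal changes in coupling and comparable channel quality, the two averages should be about the same. The within-participant differences should scatter around zero across your 17 adults, with no systematic advantage for the closer pairs.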